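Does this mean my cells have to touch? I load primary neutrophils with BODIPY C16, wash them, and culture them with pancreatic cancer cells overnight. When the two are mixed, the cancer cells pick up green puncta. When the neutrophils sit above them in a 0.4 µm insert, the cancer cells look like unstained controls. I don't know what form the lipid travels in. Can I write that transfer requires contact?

**Best answer:** Not yet, because your insert also sorts carriers by size. Albumin and exosomes fit through, but large microvesicles and released lipid droplets may stay behind. Always pair inserts with unfiltered conditioned medium.

Keep labeled, washed neutrophils in dye-free medium for about 24 hours. Spin that medium at 300 × g for five minutes, keep any floating lipid, and check microscopically that no cells remain. Do not filter it, freeze it, or spin harder. Add about 500 µL per well of cancer cells in a 24-well plate, alongside inserts at the same donor-to-recipient ratio. Take confocal stacks at 6 and 24 hours, using the final donor wash as a carryover control.

Internal signal from the medium, above that control, means contact is unnecessary. If the inserts stay dark, large carriers are plausible. Evidence for that explanation is thin, so check whether passing some of the same medium through a 0.4 µm filter removes activity, and filter albumin-bound probe alone to detect sticking. Suggest contact dependence only if both separated formats fail while mixed cultures work.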